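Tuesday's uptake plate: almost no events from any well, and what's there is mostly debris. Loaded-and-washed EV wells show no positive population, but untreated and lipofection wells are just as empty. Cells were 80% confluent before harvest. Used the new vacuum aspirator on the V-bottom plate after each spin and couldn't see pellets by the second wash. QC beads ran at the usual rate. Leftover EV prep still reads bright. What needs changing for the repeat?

The cells were almost certainly lost to the new aspirator, so change how the supernatant comes off. Untreated and lipofection wells were equally empty, the pellets vanished during washing, and normal bead rates argue against a cytometer blockage. The plate says nothing about uptake, and there's no reason yet to change the EV loading.

Spin at 400 to 500 × g for 5 minutes, then remove the liquid with a multichannel, tips against the wall and clear of the point, leaving 20 to 30 µL. A single firm flick and blot also works well, provided the samples can be handled that way. Keep to two washes in cold PBS with 2% FBS and 2 mM EDTA, since the protein reduces sticking. Aim for at least 100,000 cells per well so pellets are visible, and resuspend in 150 to 200 µL, mixing just before acquisition.

Before using more EVs, do a dry run with spare cells. Count after harvest, wash a few wells with the aspirator and a few by pipette, then count again and run them alongside an unwashed sample. Loss only with the aspirator settles it. A low count straight after harvest means incomplete detachment, so check the culture wells under the microscope. If both wash methods lose cells, check that the centrifuge is set in × g rather than rpm, and fall back on microcentrifuge tubes. If counts are good but events remain scarce, look at the threshold and plate sampler's probe height.

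For the repeat, keep the untreated and lipofection controls, add a viability dye and label processed without EVs, and aim for 10,000 live singlets per well. The leftover prep should be usable if it has spent only a few days at 4 °C in the dark, though brightness alone doesn't show that the label is still on the vesicles. Look for pellets after every spin, and keep the supernatants in a spare plate so lost cells can be recovered.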